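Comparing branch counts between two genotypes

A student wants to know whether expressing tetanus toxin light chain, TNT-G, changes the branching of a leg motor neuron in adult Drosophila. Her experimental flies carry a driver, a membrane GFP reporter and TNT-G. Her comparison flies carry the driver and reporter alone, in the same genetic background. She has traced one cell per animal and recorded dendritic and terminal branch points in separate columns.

The ordinary comparison of two groups answers her question. For each compartment, subtract the mean count in the comparison flies from the mean in the TNT-G flies, and report the difference with a confidence interval. Keep dendrites and terminals apart, since opposite changes could cancel, and confirm that fine branches are equally visible in both groups.

Experiments like this need an extra baseline when the only comparison flies express the inactivated toxin, IMPTNT-V. That construct can slightly alter branching and may retain some activity, so subtracting its mean can remove part of the effect being sought. This student's comparison flies carry only the driver and reporter. They make no toxin protein of either kind, and her subtraction already estimates the total change caused by expressing TNT-G.

She can therefore analyze the counts as they stand. A later claim about mechanism would call for further work, with IMPTNT-V to control for transgene expression and Kir2.1 to test the role of neural activity.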